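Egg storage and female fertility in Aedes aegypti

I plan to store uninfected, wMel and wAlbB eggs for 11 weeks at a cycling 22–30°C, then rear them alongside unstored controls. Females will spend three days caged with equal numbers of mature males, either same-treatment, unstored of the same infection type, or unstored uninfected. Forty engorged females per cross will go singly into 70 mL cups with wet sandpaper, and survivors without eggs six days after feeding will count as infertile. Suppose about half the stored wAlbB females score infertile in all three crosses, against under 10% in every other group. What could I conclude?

The telling detail is that the infertility follows the stored wAlbB females whichever males they are given. Unmated females often withhold eggs, so could these simply have failed to mate? Three days with equal numbers of mature males is ample for Aedes aegypti, and the same kinds of unstored males leave over 90% of females laying in the other groups. Missed matings might contribute to that low background, but poor males or lack of opportunity would not single out half of one female group three times.

You could conclude that 11 weeks of warm egg storage leaves about half of the resulting wAlbB females infertile. The unstored wAlbB controls exclude infection alone, the stored uninfected controls exclude storage alone, and wMel has no comparable effect under these conditions. Cytoplasmic incompatibility does not fit, because it produces eggs that fail to hatch and would not occur with uninfected males. Roughly 20 of 40 females against three or fewer, repeated across three crosses, is far beyond sampling noise.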